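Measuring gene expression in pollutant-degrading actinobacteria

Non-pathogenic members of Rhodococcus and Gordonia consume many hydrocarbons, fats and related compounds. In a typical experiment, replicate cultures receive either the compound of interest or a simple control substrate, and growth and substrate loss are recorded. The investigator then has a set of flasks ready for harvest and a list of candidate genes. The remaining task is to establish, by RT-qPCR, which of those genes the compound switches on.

Success depends chiefly on how the cells are opened. Their mycolic acid envelope invites rough treatment, yet steel beads of 1–3 mm mostly give degraded RNA or none, and freeze-thawing is ineffective. Lysozyme can also appear useless at 2 mg/mL for 15 minutes. At twenty times that concentration and four times the duration, it almost always works.

1. Collect approximately 10 mg of wet biomass, leaving no supernatant.
2. Where growth on fats has produced dense aggregates, wash in 500 µL of 0.1% Tween 80 and then 500 µL of 0.5% NaCl.
3. Disperse the cells in 100 µL of 40 mg/mL lysozyme and digest for 1 h at 37 °C. Leave out SDS, which offers no advantage.
4. Add column-kit lysis buffer and purify on silica according to the manufacturer's directions. TRIzol is an unsuitable replacement, since intact RNA is rarely if ever recovered that way.
5. Remove the often abundant DNA with DNase, and verify its removal in reactions without reverse transcriptase.

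A good preparation contains a few hundred nanograms per microlitre in 50 µL. Its A260/280 exceeds 1.8, its A260/230 reaches 2.0, and its 23S band is roughly half again as intense as its 16S band. Suspect degradation when the lane smears or 23S is no brighter than 16S.

Determine the success rate p in a pilot spanning every substrate class, because surface hydrophobicity is a poor guide to troublesome strains. If failures are independent, a triplicate with one spare delivers at least three usable samples with probability p⁴ + 4p³(1 − p). One spare suffices near p = 0.9, while two are advisable near 0.8.

The supporting evidence is limited and does not extend to other genera, RNA-Seq, or fine glass or zirconia beads. Before interpreting weak or transient responses, compare results with those from cells stabilized at harvest.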